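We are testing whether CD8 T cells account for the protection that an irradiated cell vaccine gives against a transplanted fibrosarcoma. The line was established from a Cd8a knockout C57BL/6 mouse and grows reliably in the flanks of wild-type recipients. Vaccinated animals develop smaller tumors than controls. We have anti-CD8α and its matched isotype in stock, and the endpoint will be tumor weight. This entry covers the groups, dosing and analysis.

The line came from a Cd8a knockout, so it cannot make the antibody's target. Depletion can mislead when a tumor carries that target, because direct killing hides lost immunity. That cannot happen here, and ordinary depletion is appropriate.

1. Assign vaccinated and control mice to anti-CD8α or isotype. These four groups give each antibody condition its own baseline.
2. Begin two days before challenge, so that depletion is under way when the tumor arrives. A starting schedule is 100 µg every other day for two weeks, then weekly.
3. Count blood CD8 T cells with a noncompeting clone and adjust the dose, since surviving cells could still protect.
4. Confirm that depleted controls grow tumors well above the detection limit, leaving room to see protection.
5. For each antibody, calculate protection as mean log weight in controls minus that in vaccinated mice. Subtract protection under depletion from protection under isotype to obtain the CD8 contribution.

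If depletion clearly reduces protection, conclude that CD8 cells contribute to the vaccine's effect.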